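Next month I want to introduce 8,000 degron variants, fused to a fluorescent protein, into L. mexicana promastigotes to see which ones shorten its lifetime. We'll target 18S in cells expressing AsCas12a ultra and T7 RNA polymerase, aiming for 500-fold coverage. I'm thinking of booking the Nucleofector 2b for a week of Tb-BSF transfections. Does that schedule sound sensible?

One session of about four cuvettes should do it if you switch to the Lonza Basic Parasite kit protocol. It transfects around 1% of these cells, while Tb-BSF gives about a twentieth as many, even with Cas12a.

Use the kit's cuvettes, each with 10⁸ cells in 100 µL of its reagent. Add 10 µg apiece of linear donor and T7-driven crRNA-4 template in a combined 20 µL of water, and pulse once with X-001. Confirm the rate beforehand by limiting dilution, run enough cuvettes for four million transfectants, and sequence to check representation.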